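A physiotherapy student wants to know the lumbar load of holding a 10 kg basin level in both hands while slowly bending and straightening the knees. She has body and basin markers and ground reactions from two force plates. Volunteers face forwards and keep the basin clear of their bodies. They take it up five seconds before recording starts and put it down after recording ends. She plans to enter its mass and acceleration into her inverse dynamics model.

**1. How do the hand forces arise, and when does calculating them from mass fail?**

The hands support and accelerate whatever load nothing else carries. At pickup and placement, a surface carries some, yet the calculation assigns it all to the hands. Spinal peaks in the first and last quarters of handling can then be up to about 25% too high and shifted towards those events.

**2. Does that affect these recordings?**

No. The basin is taken up before recording and put down afterwards, so the hands support it throughout a symmetric task. She should go ahead and give each hand F = −(m/2)(a − g), where m is 10 kg, a is basin acceleration and g is the gravity vector. That is about 49 N downwards at rest.

**3. What routine check remains?**

Laboratories report mixed results with modelled hand forces, so she should inspect her vertical pelvis residual, the model's artificial balancing force. Its peak and root-mean-square should be below 5% of the corresponding net external force values. She can then report her holding loads as usual.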